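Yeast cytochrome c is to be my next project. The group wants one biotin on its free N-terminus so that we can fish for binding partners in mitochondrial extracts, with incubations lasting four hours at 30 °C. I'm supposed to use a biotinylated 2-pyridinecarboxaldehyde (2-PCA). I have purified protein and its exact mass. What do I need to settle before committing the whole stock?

A streptavidin blot is tempting, but it would light up for one biotin or two. That matters because another cytochrome, the lysine-free CjX183-D, keeps a second 2-PCA label on a quarter or more of its molecules after dialysis. Myoglobin loses its extras on dialysis. Being a cytochrome doesn't tell me which way mine will go, but a second tether could hide a binding surface.

I'll spend one aliquot finding out. It gets 100 equivalents of reagent at 50 µM protein, pH 7.5 and 37 °C for 23 hours. I'll collect intact mass spectra on either side of a 24-hour dialysis at 4 °C, remembering that peaks 18 Da above a dehydrated adduct count too. The second spectrum decides selectivity. A third, after four hours of dialysis at 30 °C, will show whether the biotin lasts.

Lingering doubles or scarce singles will send me through the same routine with other 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde, bearing in mind that the last two modify lysine. Once a reagent passes, I'll map its attachment site and, if that is the N-terminus, commit the stock.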